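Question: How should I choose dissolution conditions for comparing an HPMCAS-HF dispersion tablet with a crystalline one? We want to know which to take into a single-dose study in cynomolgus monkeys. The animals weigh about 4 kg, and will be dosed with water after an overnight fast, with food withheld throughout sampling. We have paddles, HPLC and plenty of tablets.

Best answer: Comparing different materials under one condition can mislead when it isn't the condition that they'll work in. Cool-adapted fat cells, for instance, can lose their respiratory advantage when assayed at the customary 37°C.

For your polymer, the trouble arises after meals. The fed monkey intestine reportedly sits at about pH 5–6, and good release at 5.8 can disguise very little at 5.0–5.5. The drug probably crystallizes in the undissolved matrix, risking lower and much later exposure.

Your animals stay fasted, so those post-meal conditions don't arise, and the ordinary fasted test is the appropriate one. Use the usual gastric stage followed by FaSSIF at pH 6.5, at 37°C and 75 rpm. Run both tablets in triplicate, load at least twice crystalline solubility, and choose the one that sustains more dissolved drug.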